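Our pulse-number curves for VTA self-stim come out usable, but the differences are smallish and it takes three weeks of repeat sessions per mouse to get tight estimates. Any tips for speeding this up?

If your lever re-arms immediately, try a 1 s lockout after each train ends. Rates flatten near ceiling, and a brief wait can spread them out because weak trains sustain pressing poorly across it. Setups differ and longer waits can suppress all pressing, so pilot uncued ten-minute blocks at 0, 1, 3, 10 and again 0 s, scoring each block's last five minutes.

If daily drift still dominates, switch to a two-option choice.

1. Offer a fixed, midrange reference train on one side and one of four test trains on the other.
2. Start each block with about four forced samples per side, then give 30 to 40 free choices.
3. Match cues and trial spacing so short trains can't be earned faster.
4. Swap sides across sessions and fit preference against log pulse number, including side bias.

Try a week in three trained mice and compare precision with your existing curves. If preferences carry over between blocks, run one pair daily.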